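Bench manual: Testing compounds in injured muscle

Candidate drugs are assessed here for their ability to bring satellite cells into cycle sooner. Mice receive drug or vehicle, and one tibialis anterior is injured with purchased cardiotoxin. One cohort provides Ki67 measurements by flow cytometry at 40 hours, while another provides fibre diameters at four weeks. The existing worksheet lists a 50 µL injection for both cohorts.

1. **Give the 40-hour cohort a small injection, starting at 10 µL of the usual working solution.** As with barium chloride, larger cardiotoxin volumes kill more satellite cells and postpone division. At 50 µL, a drug that merely protects cells could seem to accelerate activation.
2. Validate the dose at 18 and 40 hours in vehicle-treated mice. The ideal amount is unsettled, and four-week outcomes cannot reveal an early distortion that has since disappeared.
3. Match volumes exactly between drug and vehicle groups, using a microsyringe under anaesthesia with analgesia. Unequal injections could masquerade as drug effects.
4. Express each group's cells per injured muscle as a fraction of its cells per uninjured muscle, and record this beside Ki67. Substantial loss is likely even at 10 µL, and percentages hide it.
5. Survey Pax7 staining and fibre damage along the muscle, since missed regions lower apparent activation. Adjust the needle track before raising the dose.
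6. Retain 50 µL for the four-week cohort if thorough fibre destruction is the priority, but analyse it as a separate injury.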